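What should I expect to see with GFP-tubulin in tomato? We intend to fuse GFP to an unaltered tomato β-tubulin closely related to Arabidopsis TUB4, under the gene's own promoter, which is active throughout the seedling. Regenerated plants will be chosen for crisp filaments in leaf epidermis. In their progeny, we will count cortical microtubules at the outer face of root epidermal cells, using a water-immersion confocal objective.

Best answer: Most people would worry about the thickness of tomato roots, but the outer epidermal face lies well within your objective's reach. The weaker link is approving a probe in one organ for use in another. A fluorescent subunit outlines a polymer only to the extent that the local cells assemble it, and an active promoter guarantees nothing about that step. Your leaves could therefore pass lines whose roots show mostly an even glow. You would undercount microtubules, and discover the problem a generation late.

I can't promise that outcome in tomato, but there is good reason to suspect it. In Arabidopsis, native-promoter GFP-TUB4 gives filaments in shoots and cytosolic fluorescence in roots. Substituting alanine for Thr166 gives strong root labelling with no reported growth defects. Loss of phosphorylation at that site is probably responsible, although this is unproven in plants.

Align your protein with TUB4, counting from tubulin's own first methionine. If the threonine is conserved, build the alanine version alongside your present construct. Aim for about ten independent lines of each, and inspect their roots as soon as the regenerants form them. Where the signal is diffuse, stain with an anti-tubulin antibody, which should reveal filaments if poor incorporation is to blame. Adopt the variant if it gives distinct root filaments over a low background, and its roots grow as fast and as straight as untransformed ones.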